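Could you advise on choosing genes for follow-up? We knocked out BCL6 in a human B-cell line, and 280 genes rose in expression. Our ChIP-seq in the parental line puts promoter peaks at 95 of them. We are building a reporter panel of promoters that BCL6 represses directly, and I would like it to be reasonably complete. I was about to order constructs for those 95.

Search the other 185 promoters for BCL6 motifs before ordering, including sequence just past each start site, and keep every match as a candidate. Conventional ChIP misses some BCL6 binding, chiefly in closed chromatin, so selecting on peaks could leave real targets off your panel.

Then proceed in this order.

1. Accept promoters with a peak over a motif as likely direct. Set aside those lacking both as likely indirect.
2. Consult an independent, high-quality BCL6 ChIP dataset. It may confirm many candidates, but a second blank does not disqualify one.
3. Rank the remainder by motif proximity and membership of known BCL6 pathways.
4. Mutate the leading motifs at their native loci, since plasmids may not reproduce the chromatin. A functional site should give higher expression when mutated in parental cells, with little further effect in the knockout.

Label untested candidates "binding unconfirmed". Some motifs are coincidental, and little is known about the function of the overlooked sites. To gauge your own blind spot, compare accessibility at independently mapped sites that your ChIP finds and misses.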